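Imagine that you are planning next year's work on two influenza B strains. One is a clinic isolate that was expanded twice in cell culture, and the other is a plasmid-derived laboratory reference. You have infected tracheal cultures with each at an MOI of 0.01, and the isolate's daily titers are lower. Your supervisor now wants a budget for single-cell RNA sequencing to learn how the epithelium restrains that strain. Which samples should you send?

Most people would repeat the same infection and sequence the day with the widest gap. The flaw is that matching infectious units does not match defective interfering particles. A couple of passages can leave enough of these to depress growth at 0.01. They can also induce interferon, so your expensive data might show a convincing antiviral response caused by one tube in your freezer.

Before you spend anything, grow both viruses at 0.001, 0.01 and 0.1, with three or more inserts per condition from a single batch. Commit to 0.001 as the deciding comparison, because defective particles are least likely to accompany intact virus there. Check that every insert takes, then ask whether the gap in log titer changes with dose.

Does the isolate trail at every dose while titers are climbing? Then sequence the lowest-dose infections. Does it keep pace at 0.001 and flatten higher up? Then you probably have a stock artifact, and sequencing should wait until you have tested an independent stock. Support for that particular dose is limited, which is why you run all three.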